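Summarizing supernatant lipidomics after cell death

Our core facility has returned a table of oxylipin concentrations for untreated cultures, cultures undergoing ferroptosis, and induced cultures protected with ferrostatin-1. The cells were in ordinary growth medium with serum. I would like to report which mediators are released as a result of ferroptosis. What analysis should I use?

These numbers build up over the incubation: the medium starts with oxylipins, living cells remove some, and the cells add their own. Death interrupts the removal, and ferrostatin-1 can slow prostaglandin production even in unharmed cells. A rise followed by apparent rescue is therefore ambiguous.

You need a run with two further conditions, ferrostatin-1 alone and medium incubated without cells. Keep serum and duration equal across all five, and track cell number and death.

Label a mediator "released" only if the induced level tops both untreated cultures and cell-free medium. Then calculate two fold changes, induced over untreated and protected over inhibitor alone, provided the denominators are quantifiable. Compare them using the interaction term of a two-way ANOVA on log concentrations. A second fold change near one and clearly below the first supports ferroptosis dependence, whereas similar values could reflect general suppression. Present confidence intervals and raw concentrations, and confirm with another inducer and a genetic rescue.

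With your current table, describe the changes and state that basal suppression and lost consumption remain possible.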